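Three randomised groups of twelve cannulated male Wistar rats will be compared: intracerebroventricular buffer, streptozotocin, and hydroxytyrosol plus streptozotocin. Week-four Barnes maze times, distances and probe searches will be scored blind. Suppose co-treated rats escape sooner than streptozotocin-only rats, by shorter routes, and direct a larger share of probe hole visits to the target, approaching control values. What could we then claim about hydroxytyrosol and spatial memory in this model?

My first question is whether these rats could escape sooner without remembering better. Hydroxytyrosol might improve general condition, speed or motivation, any of which could shorten latency. But faster movement would not itself shorten routes, and more exploration would not raise the share of probe visits directed at the target. Even an efficient hole-by-hole search should spread those visits fairly widely. With the escape box removed for the probe and the usual cleaning against odour trails, agreement among the three measures makes a purely motor or motivational explanation unlikely.

I also wonder what kind of benefit co-treatment demonstrates. Hydroxytyrosol could blunt the initial streptozotocin injury, support the surviving circuits or improve memory independently of the lesion. Without a hydroxytyrosol-only group or delayed treatment, I cannot separate these fully. That limits claims about mechanism, but it does not weaken the randomised comparison between the two streptozotocin groups, and the buffer group accounts for cannulation and injection.

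I would therefore claim that hydroxytyrosol attenuated the spatial learning and memory impairment caused by intracerebroventricular streptozotocin in male Wistar rats, with week-four performance approaching that of controls under this dosing regimen. I would present the probe preference as the main evidence for memory, supported by the shorter routes and latencies. Reversal of an established deficit, a particular mechanism and benefit in Alzheimer's disease would each need separate evidence.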